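A plant pathologist would naturally assume that the most stunted plants harbour the most fungus. In Arabidopsis with Verticillium wilt, the reverse can hold, probably because slowly developing families are both more stunted and less colonised.

An assay that detects protein by the slowed tumbling of a probe can also deceive. Nucleic acids in the sample raise its reading without any target, probably by increasing viscosity. Both measures answer partly to something other than their intended subject.

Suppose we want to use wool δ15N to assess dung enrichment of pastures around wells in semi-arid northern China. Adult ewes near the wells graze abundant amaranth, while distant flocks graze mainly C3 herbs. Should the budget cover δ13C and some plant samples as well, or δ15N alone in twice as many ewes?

Again the groups differ in an unintended input, which can pass for the intended one. C4 intake corresponds to development speed or nucleic acid, and may inflate the apparent effect of dung near wells.

Take the first option. Wild C4 herbs there average about 2.3‰ above neighbouring C3 herbs, ranging from about 1‰ in foxtail grass to 5‰ in amaranth. Reports are mixed, so check your species together on undunged ground. Estimate C4 intake from δ13C, weighting by each forage's nitrogen content. Multiply the difference between flocks by the offset, and subtract it before attributing anything to manure.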